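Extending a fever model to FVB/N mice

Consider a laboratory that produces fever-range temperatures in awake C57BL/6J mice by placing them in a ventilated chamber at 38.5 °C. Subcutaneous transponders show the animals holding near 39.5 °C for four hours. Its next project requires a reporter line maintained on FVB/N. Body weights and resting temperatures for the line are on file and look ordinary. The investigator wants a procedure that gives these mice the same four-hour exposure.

The chamber setting must be found afresh, working upward from several degrees below the familiar value. At equilibrium, body temperature equals air temperature plus an offset that depends on strain. C58/J illustrates how large the difference can be: it reaches 39.5 °C in air at 33.5 °C, fully 5 °C below the C57BL/6J requirement, and rises beyond 40 °C in air at 38.5 °C. Since it is also the cooler strain at rest, an unremarkable baseline offers no assurance about FVB/N.

Implant two or three animals at least three days beforehand and begin near 33.5 °C. Take readings at five-minute intervals until they stabilize, and no more than twenty minutes apart thereafter. Whenever they flatten below target, add 0.5–1 °C. Reduce the heat as the hottest animal approaches 40 °C. Agree stopping rules with a veterinarian, such as removal and cooling at 40.5 °C or on distress.

A setting is acceptable when every individual remains within 39.5 ± 0.5 °C throughout. Few strains have been characterized, and any value needs rechecking after a change of chamber, humidity, sex or age.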